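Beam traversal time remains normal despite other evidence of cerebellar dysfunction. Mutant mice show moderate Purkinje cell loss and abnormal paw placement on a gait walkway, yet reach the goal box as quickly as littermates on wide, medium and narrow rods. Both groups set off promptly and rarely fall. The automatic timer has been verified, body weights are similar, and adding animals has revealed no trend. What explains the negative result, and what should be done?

The likeliest explanation is that traversal time misses the deficit. Mildly uncoordinated mice can sometimes crawl along a rod as fast as others walk, or misplace their feet, recover and still cross at normal speed. A timer records none of this, so more animals will not help.

Film the crossings at 60 frames per second or faster, from the side at beam height, with a mirror or second camera showing the other hindlimb. After two or three training days, record three crossings per rod. Score the central 60 to 80 cm blind to genotype, defining a slip beforehand as a paw dropping below the rod's midline. Existing videos may already be good enough.

First classify every trial as walk (belly clear, paws on top), crawl (belly dragging or limbs clasping) or fail, and note tail wrapping. Then compare the fraction of attempts walked and hindpaw slips per step, averaged per mouse. Do this on every rod, since a difference may appear only on the medium or only on the narrow one. More crawling at the same speed would indicate compensation, even with few slips, while more slips would show errors the timer missed. Some lines that crawl are also slower and slip more, so check yours by comparing crawled and walked trials on the same rod.

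If crossing style and slips are both normal, use a horizontal ladder with irregular rungs, changing the pattern between sessions, or a tapered ledged beam. Retesting at an older age is worthwhile if the cell loss progresses. Should those also be normal, report preserved beam performance alongside the gait abnormality, since partial Purkinje cell loss can spare some motor tasks.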